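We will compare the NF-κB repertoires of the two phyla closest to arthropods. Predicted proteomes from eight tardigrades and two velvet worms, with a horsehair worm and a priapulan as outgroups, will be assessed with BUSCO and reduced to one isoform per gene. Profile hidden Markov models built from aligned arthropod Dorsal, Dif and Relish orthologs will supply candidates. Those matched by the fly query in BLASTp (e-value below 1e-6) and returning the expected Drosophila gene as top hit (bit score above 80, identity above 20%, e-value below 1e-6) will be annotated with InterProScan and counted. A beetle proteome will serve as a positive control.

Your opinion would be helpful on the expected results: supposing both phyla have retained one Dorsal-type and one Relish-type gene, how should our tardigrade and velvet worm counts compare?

Let's ask what a real gene must do to be counted. Tardigrades evolve quickly, so we might worry that filtering against fly proteins removes their candidates. However, the Rel homology domain spans about 300 residues and is constrained by DNA binding and dimerisation. Over that length, 80 bits needs only roughly 25 to 30% identity, a level that even mammalian and sea anemone NF-κB proteins exceed against flies. We would need exceptional divergence to lose the genes across eight tardigrades, and a long branch alone doesn't make that the likeliest outcome.

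We could also lose individual genes to poor models. Relish is more exposed, because a fragment containing mostly ankyrin repeats might return Cactus as its top hit. That should produce scattered gaps, with BUSCO flagging the weaker proteomes. Our beetle only shows that the pipeline works near flies, so the outgroups are the better guide to its reach.

If both genes are retained, we should expect matching counts of one Dorsal-type and one Relish-type gene per species in both phyla, with occasional misses in incomplete proteomes. Before calling any zero a loss, we would check the rejected candidates for Rel domains and search the underlying assembly.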